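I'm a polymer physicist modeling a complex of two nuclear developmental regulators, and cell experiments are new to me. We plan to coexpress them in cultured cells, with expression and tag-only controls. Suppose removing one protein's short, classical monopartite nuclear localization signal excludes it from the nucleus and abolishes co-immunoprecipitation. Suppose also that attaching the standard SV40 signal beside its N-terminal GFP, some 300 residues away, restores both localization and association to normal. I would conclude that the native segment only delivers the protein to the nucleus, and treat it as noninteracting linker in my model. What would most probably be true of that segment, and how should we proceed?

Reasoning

The deletion alone is ambiguous, because it could remove a binding surface as well as separate the partners. Your rescue is the usual way to resolve that, and the controls make altered abundance or binding through GFP unlikely. It shows that the native sequence is not needed at its native position. Calling it noninteracting goes further, and requires that the replacement supplied nothing except transport.

So what did you put back? A classical monopartite signal is a short cluster of lysines and arginines, and the SV40 signal, PKKKRKV, is another. You have restored nearly the same chemistry. If the partner recognizes a basic motif through an acidic patch or disordered tract, either sequence might serve as the sticker. Both also bind importin alpha, but that is released after nuclear entry, leaving the signal available for other contacts.

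Does moving it 300 residues exclude this? It argues strongly against a precisely shaped interface involving the neighboring residues. It says much less about a flexible contact. A disordered chain that long spans only around ten nanometers, folding can bring the sites closer, and an exposed terminal motif could bind independently. Co-immunoprecipitation is also too coarse to reveal a moderate change in looping cost. Pure delivery and a relocatable sticker therefore predict the same outcome in your experiment.

The segment very probably is a real import signal, but I see a serious possibility that it also binds the partner and that SV40 replaced both functions. These results cannot justify setting its interaction to zero. Before doing so, repeat the rescue with a chemically different import signal, such as the glycine-rich M9 sequence from hnRNP A1, confirming comparable nuclear levels. If association returns, model the segment as linker. If the protein is nuclear but no longer associates, represent it as a short, positively charged binding site.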